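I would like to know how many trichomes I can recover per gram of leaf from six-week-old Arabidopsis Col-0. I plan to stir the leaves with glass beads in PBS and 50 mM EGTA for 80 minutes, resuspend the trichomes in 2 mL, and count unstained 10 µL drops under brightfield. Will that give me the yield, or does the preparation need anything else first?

Stirred trichomes are slow to color in Toluidine Blue O, at least as judged by eye, so anyone assessing their pectin should stain for about an hour and cross-check with Ruthenium Red. You are counting unstained trichomes, whose outlines are visible in brightfield regardless of dye uptake, so this does not affect you.

Mix the suspension before taking each drop, because trichomes settle, and use a wide-bore tip. Average several drops, multiply by 200, and divide by the leaf mass in grams. Report that number as your yield.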